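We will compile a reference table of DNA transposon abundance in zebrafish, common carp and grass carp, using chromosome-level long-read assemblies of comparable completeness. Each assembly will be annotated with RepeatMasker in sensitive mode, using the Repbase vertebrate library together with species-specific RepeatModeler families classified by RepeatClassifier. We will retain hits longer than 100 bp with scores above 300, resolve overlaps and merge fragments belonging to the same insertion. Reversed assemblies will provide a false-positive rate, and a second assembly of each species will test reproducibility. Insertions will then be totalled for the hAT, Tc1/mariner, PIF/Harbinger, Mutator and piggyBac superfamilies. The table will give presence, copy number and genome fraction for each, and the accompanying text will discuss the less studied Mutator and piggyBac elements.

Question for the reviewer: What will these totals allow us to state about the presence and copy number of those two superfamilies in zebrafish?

Each superfamily total will pool several kinds of sequence: recognisable transposons, decayed relics, short nonautonomous elements, and unrelated repeats that resemble part of a library entry. RepeatMasker gives them all the label of the best matching consensus. For abundant groups such as hAT and Tc1/mariner, a few wrong labels should change little. For a scarce group, one mislabelled family could supply most of the count.

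Several other worries are already covered. Comparable long-read assemblies make missing sequence an unlikely source of large differences, merging limits double counting, and the thresholds should remove most chance matches. However, reversal destroys real homology, so it cannot expose a strong match to a wrongly named consensus. A second assembly annotated with the same library should simply reproduce the mistake. Nor is RepeatClassifier independent confirmation, since it also names families by similarity to known repeats.

The filters would therefore pass the most misleading hits. A consensus labelled Mutator that contains a piece of another abundant transposon could collect thousands of long, high-scoring matches with no Mutator ancestry. Domesticated genes such as pgbd5 could also match piggyBac, although they would add few copies. Meanwhile, the oldest true insertions will tend to fall below the cutoffs, so the totals are not secure as either upper or lower bounds.

I expect piggyBac to be present in zebrafish and am less sure how much of the Mutator total will hold up. I am confident, though, that these totals alone establish only how much sequence this library assigns to each name.

I recommend proceeding, with claims about these two superfamilies restricted to families that pass two checks. First, confirm each family's identity from its transposase domain, or from termini shared with a coding relative, supported by the expected target site duplication, TTAA for piggyBac and usually about nine bases for Mutator. Second, plot hit coverage along each consensus and exclude pileups confined to unrelated segments. Passing families would support presence and an approximate count of detectable copies. The remainder should be reported as unconfirmed, which does not imply absence.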